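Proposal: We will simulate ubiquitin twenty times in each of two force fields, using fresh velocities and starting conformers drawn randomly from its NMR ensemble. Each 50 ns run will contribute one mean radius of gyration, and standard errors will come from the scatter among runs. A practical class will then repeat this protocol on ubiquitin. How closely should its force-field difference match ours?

Review: Correlation between successive frames is the customary objection, but it does not apply when each run supplies one number.

More interesting is that all the uncertainty comes from repeats within one setup. Such error bars are too small when a conclusion reaches beyond something the repeats held constant. Vesicle fusion signals, for example, can replicate well yet change greatly when the two vesicle populations swap probes. Likewise, replicates of one protein cannot rank force fields generally, since another protein or metric may reverse the order.

That failure requires something unsampled to change. Your class will use the same protein, metric and run length, and the only things that change, conformers and velocities, already vary among your runs. The ordinary standard error is therefore appropriate. Since both estimates carry sampling error, expect them to agree within about 2.8 standard errors of your difference roughly 95% of the time. Proceed as written.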